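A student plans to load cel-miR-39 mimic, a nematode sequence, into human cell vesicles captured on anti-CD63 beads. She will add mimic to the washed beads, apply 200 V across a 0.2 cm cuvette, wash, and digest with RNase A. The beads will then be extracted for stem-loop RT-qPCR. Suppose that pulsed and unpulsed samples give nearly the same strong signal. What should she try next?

The familiar worry, that the vesicles' own miRNA swamps the assay, can be dismissed because human cells do not make this sequence.

More telling is that the extract includes a support that has been soaking in the molecule being counted. An extensive surface offers so many feeble attachments that together they can withstand rinsing, and whatever stays is credited to the process under study. Some nitrocellulose membranes, meant to keep only protein-linked RNA, similarly keep free RNA and inflate the result, although their mechanism is unknown.

In her experiment, mimic adsorbs to the beads and partly escapes digestion. If loading contributes one unit and adsorption ten, the pulsed-to-unpulsed ratio is just 1.1. She could abandon a method that works. Tenfold more RNase would help little, and further washes would cost vesicles.

She should instead block the beads before they encounter mimic. Five minutes at room temperature with 25 µg/mL poly(A) carrier RNA lowers the background, and the carrier can remain because it does not disturb her assay. An unblocked, unpulsed sample will let her confirm the drop. With loading now easier to see, she should compare 0, 200 and 600 V, first testing buffer alone for arcing. Her original setting gives only 1 kV/cm, and the 3 kV/cm supplied by 600 V loads more.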